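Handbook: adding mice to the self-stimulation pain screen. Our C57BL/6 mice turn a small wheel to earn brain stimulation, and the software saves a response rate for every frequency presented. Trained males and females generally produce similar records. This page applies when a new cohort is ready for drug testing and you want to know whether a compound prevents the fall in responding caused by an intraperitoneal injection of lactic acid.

Animals with identical baseline curves can differ severalfold in the acid needed to depress them. Among Fischer 344 rats, females need only about 1.8% to lose as much maximal responding as males lose at 5.4%. A single exposure to 5.4% can leave females barely responding, and still below baseline after two weeks. Evidence for that persistence is slight, and the sex difference varies among labs. Establish the values for mice yourself, without copying the rat concentrations or ratio.

1. Fit a sigmoid to each session to obtain maximal rate (Rmax) and the frequency supporting half of it (EF50). Wait until both hold within 15% of their means for five sessions, so drift is not mistaken for an acid effect.
2. Try ascending concentrations in a few mice of each sex, at a fixed, approved volume. Starting low protects whichever sex proves more sensitive.
3. Record the fall in Rmax and the rise in log EF50 from before to after injection. You need both, as the ceiling can drop without the curve moving sideways.
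4. Give each sex the concentration that produces a similar, partial fall in Rmax. This matters most, because one strong solution may injure one sex, while one weak solution may flatter a drug in the other.
5. Before every further injection, including pilot injections, verify that the mouse is back at its original baseline. An animal that starts the day impaired can show a deceptively small change.
6. Counterbalance treatment order and include a known analgesic, such as ketoprofen at an established mouse dose. This checks that the depression is reversible.
7. Present each sex separately with its concentration, because the two may now be confounded. Matching behavior does not demonstrate matching pain or inflammation.

To study acid sensitivity itself, use identical concentrations that both sexes tolerate.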